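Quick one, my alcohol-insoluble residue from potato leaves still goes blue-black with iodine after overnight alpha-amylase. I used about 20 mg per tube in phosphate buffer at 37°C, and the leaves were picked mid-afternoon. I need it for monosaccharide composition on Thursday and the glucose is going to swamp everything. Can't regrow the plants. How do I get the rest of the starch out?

The starch most likely wasn't gelatinised. Intact granules resist amylase at 37°C, and afternoon leaves are loaded with them. You can rescue the same residue in about a day, plus drying.

1. Wash out the phosphate with water, since it precipitates the calcium that stabilises amylase. Break up any clumps.
2. Suspend each pellet in 2 mL of 50 mM MOPS, pH 7, with 5 mM calcium chloride, in a 15 mL screw-cap tube. Heat at 85 to 90°C for 20 minutes.
3. Add about 100 U of thermostable alpha-amylase and hold at 85°C for 30 to 60 minutes. If you only have pancreatic enzyme, cool to 37°C first and digest overnight with fresh stock.
4. Adjust to about pH 4.5 with acetate buffer, add about 20 U of amyloglucosidase and incubate for two hours at 50°C. Use a high-purity grade, as crude preparations attack walls.
5. Add four volumes of ethanol, chill for an hour and spin to recover solubilised pectin. Wash three times with 70% ethanol to remove glucose, then with acetone.

Test a speck with iodine before drying. If it still darkens, check your amylase on boiled starch, then regrind and repeat.

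Should time run out, report the TFA-released sugars as mol% excluding glucose, and say so. You'll mainly lose the glucose from xyloglucan.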